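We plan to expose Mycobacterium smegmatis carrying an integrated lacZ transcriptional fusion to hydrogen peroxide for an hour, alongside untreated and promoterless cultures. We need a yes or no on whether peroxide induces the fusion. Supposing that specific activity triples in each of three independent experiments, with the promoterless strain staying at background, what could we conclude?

Best answer: Your stimulus also touches your detector, and that can distort a comparison. In Raman microscopy, the voltage that turns liquid crystal molecules also shifts the focus, changing how much light is collected.

Likewise, oxidants can lower β-galactosidase activity, probably by damaging the enzyme or slowing its production. That misleads when you need the size of a response, a ranking of agents, or proof that nothing happened. It may well occur in your flasks, but it subtracts signal, and so cannot create the rise that would answer your yes-or-no question.

You could conclude that peroxide induces the fusion. Run the assay as planned, and report the tripling as a change in reporter activity.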